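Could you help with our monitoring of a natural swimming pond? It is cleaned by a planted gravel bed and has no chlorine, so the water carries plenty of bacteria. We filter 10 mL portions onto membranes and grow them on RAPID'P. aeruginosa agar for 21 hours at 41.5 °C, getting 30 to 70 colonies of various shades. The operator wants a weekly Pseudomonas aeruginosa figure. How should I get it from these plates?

The usual approach counts blue-green colonies, but that misses the brown-tinged majority of P. aeruginosa. Pick blue, green, brown and mixed shades, restreak them directly on the same agar, and incubate identically. Count those regrowing in a target colour. Nearly all true colonies pass this cheap check, whereas many others grow only on the membrane.

In effluent, about a quarter of picks fail, and purely blue or green colonies are mostly other species. Expect somewhat fewer failures in ponds. Evidence for naturally contaminated ponds is thin, so check early batches by MALDI-TOF.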